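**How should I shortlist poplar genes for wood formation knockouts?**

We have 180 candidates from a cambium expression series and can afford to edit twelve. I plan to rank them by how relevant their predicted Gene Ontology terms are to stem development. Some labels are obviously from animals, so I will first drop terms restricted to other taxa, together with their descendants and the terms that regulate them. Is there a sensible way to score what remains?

**Best answer:** Your shortlist could miss excellent candidates. Regulation of vasculature development is curated in plants, although the process it regulates has been restricted to vertebrates, so that cleanup can erase the evidence you need.

Before scoring, pool experimentally supported terms across green plants and add their ancestors. Examine the annotations behind each taxon conflict, retaining real plant functions and rebuilding the ancestors after any rejections. Move predictions outside this vocabulary to the nearest permitted term on each upward path. Then rank by relevance, marking those substitutions as tentative and saving the originals.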